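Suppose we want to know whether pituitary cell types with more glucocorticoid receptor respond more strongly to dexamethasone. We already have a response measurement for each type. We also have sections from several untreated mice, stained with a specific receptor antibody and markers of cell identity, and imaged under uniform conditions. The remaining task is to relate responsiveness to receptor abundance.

Most people would first regress response on brightness. To see what that assumes, consider how brightness arises.

In a simple linear model, background-subtracted intensity is A = g × a × C, where g is the staining and imaging gain, C is concentration, and a is the fraction of receptor the antibody can reach. Specificity means that signal comes from the receptor. It does not make a equal across types, and fixation or binding partners might alter it. A receptor-rich type can therefore look poor, distorting the regression. Normalization removes g and replication reduces noise, but neither removes differences in a.

One measurement cannot separate a from C. A second antibody in the same cell gives B = h × b × C, with its own gain and accessibility. Concentration cancels in A/B, and dividing by field medians removes the gains:

d = log2(A/median A) − log2(B/median B).

Thus d equals log2(a/b) plus a field constant. A one-unit separation between types is a twofold dispute over their relative levels. The procedure follows.

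1. Co-stain several animals' tissue using antibodies from different hosts, preferably with distinct epitopes, since shared bias also cancels. Titrate both, test competition with single stains, and reverse the fluorophores.

2. Measure mean A and B, less background, within independently drawn masks.

3. Calculate d for cells clearly above background and plot it by type and size, deriving confidence intervals across animals. Overall correlation can miss one discordant type.

4. Group cells with each antibody, cross-tabulate, and fit the response relationship twice. Accept it when directions match and the discrepancy is small relative to the effect.

5. Resolve conflicts through endogenous tagging or mass spectrometry of sorted cells, since neither averaging nor greater brightness identifies C. Pending that, report an association with the named antibody's labeling, which may reflect detection.

This model is reasoned rather than validated, and agreement does not prove its assumed linearity.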